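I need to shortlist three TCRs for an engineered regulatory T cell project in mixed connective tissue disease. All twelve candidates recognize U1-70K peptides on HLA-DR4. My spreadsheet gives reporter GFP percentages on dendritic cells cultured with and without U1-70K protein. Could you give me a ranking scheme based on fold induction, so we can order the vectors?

Ranking by induction could eliminate an excellent candidate. Dendritic cells express U1-70K, so a receptor that detects their own supply may score near one.

Before ordering, test loaded and unloaded cells with anti-DR or isotype at 10 µg/mL, and include same-donor monocytes. Tabulate the gain from loading and, for unloaded cells, isotype minus blockade. Keep candidates with high, blockable baselines, and compare their loading gains on monocytes, which may be quieter. Before advancing one, use U1-70K knockdown and donors sharing only the restricting allele to check for cross-reactivity and alloreactivity.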